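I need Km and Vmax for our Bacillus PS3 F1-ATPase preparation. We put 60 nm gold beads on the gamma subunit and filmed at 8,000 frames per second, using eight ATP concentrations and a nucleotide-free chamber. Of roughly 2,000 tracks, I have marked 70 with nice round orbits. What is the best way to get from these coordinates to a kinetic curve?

Go back to all 2,000. Round orbits can be a slow minority of the rotors, depressing Vmax without disturbing Km or fit quality. Angle counting misses turns in the fuzzier tracks, so let spectra decide both inclusion and speed.

1. Remove doublets and tracks that switch beads.
2. Compute the two-sided power spectrum of x + iy, giving forward power F and reverse power R.
3. Evaluate sum(F − R)/sum(F + R) up to 4,000 Hz, starting from the lower of 10 Hz and 5% of typical speed.
4. For pausing beads, use the longest run above one-third of peak speed on a robust piecewise angle fit.
5. Read speed from the center of a Gaussian fitted to F − R.
6. Require scores of at least 0.15 overall and 0.2 during the run, with the Gaussian covering at least 80% of the difference area. Tighten until your nucleotide-free chamber yields almost nothing.
7. Fit Michaelis-Menten kinetics to the concentration means.

The bias might be around a fifth, but its size is poorly established. Measure yours by comparing spectral speeds of the marked and unmarked rotors at matching ATP.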